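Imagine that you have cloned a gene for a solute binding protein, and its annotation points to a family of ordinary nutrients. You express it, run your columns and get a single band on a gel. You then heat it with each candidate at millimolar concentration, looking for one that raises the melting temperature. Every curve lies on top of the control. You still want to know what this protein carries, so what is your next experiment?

Most people buy a bigger library, which assumes that the first one had a fair test. But your protein folded inside a cell full of nutrients, and it may still be holding one.

You might object that excess ligand should stabilise even an occupied protein. Equilibrium theory does say so. In practice, a routine preparation can show nothing with its real ligand and then move by some ten degrees after exhaustive dialysis. Do not let the theory talk you out of the experiment.

So dialyse with strong agitation through about four changes of buffer, since ligand that lets go tends to be caught again. Then test the very same compounds, at 1–2 mM with 20–40 µM protein. Confirm shifts of two degrees or more by calorimetry. If the curves stay put, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, check the melt and screen again. Only then go shopping.

The evidence here is limited, and the bound metabolite is an inference. You can look for it in your own sample by mass spectrometry.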